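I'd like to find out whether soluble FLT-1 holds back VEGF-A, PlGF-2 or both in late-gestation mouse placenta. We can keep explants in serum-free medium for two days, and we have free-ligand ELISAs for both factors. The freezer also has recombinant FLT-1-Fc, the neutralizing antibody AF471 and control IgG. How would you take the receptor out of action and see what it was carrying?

If you choose the antibody, you will be sizing two hidden stores by what one reagent gets out of each. Any such yield is roughly the store multiplied by the fraction released, so a full store that stays shut reads like an empty one.

Your PlGF-2 is at risk of that misreading. On immobilized FLT-1, AF471 dislodges mouse VEGF-A without detectably dislodging PlGF-2. Nobody knows why, or how far this holds in tissue, but you could end up wrongly reporting that placental FLT-1 carries only VEGF-A.

A neutralizing antibody can free one ligand and leave another bound even when their sites overlap, so let a displacement test choose your method. Coat and block a receptor plate, and preload each ligand separately at 2 ng/ml for two hours. Keeping ligand constant, add antibody or isotype IgG for about six hours, at doses spanning your explant exposure. Wash and detect what remains. After background subtraction, the fraction displaced is 1 − (antibody signal / isotype signal). Use the antibody for whichever ligand it releases. For one that resists, knock down soluble FLT-1 through its unique region.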